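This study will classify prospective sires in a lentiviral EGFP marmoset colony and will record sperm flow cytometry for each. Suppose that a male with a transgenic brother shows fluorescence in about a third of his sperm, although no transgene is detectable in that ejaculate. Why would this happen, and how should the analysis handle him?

Sperm can brighten as a whole population and cross the gate even in non-carriers, who can then outscore transmitting founders. The reason remains unsettled. Littermate-derived immune cells may deposit EGFP on sperm, or autofluorescence may vary between males or ejaculates. We will therefore assign no cause and class him as a probable non-carrier. Fluorescence will not enter sire selection, nor will positives from blood or untreated skin. We will select only males with positive transgene PCR on both sperm DNA and skin fibroblasts frozen, thawed and recultured for at least 5 days.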